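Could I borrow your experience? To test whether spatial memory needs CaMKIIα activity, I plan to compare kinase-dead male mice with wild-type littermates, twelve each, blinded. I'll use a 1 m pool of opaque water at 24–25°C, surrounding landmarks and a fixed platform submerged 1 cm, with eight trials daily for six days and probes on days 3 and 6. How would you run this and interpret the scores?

Picturing the task as the mouse meets it, I am lowered into cool water and must see landmarks, swim and want to climb out. A mutant failing at any of these would look forgetful. However, CaMKIIα acts chiefly in forebrain plasticity, and the impairment would have to be substantial to erase a quadrant preference. I think that unlikely, and normal swim speed and visible-platform escape would largely dismiss it.

Then I am lifted out, wet and waiting. Eight back-to-back swims could leave me chilled and floating by the end. At 24–25°C, though, short trials with drying and warm rests should keep me fit to learn, so this is a matter of routine scheduling.

I would run your plan with prior handling, varied starts, 60 s trials and 15–30 s on the platform, in two blocks of four with about ten minutes between trials. I would give 60 s platform-free probes at a consistent delay after training, followed by a platform trial on day 3 to limit extinction, and finish with a flagged platform moved between trials. I would track path length, speed, floating and wall-hugging, and rely mainly on probe quadrant time and platform proximity. I expect wild types to focus their search by day 6 while mutants stay near the 25 percent chance level, even if their latencies improve. With normal visible-platform performance, that supports a requirement for the kinase in spatial learning and memory, without separating acquisition from retention.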